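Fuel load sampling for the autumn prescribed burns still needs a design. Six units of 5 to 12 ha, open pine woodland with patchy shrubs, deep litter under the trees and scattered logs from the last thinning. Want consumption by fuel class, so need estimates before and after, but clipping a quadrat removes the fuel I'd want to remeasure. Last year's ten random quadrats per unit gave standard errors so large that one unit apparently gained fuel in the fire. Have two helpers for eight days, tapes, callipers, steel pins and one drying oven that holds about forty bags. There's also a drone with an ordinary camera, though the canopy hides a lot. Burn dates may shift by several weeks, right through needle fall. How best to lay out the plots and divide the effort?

Use permanent plots and remeasure the same fuel, so patchiness largely cancels. I'd put about 15 per unit on a grid with a random start, allowing four days before burning, one for calibration and three after.

- For wood, tag one 20 m planar intersect transect per plot, and wire large logs to remeasure diameters.
- For litter and duff, set eight steel pins flush with the surface, recording depth, then exposed length after burning.
- For shrubs and herbs, record cover and height in fixed quadrats.
- For conversion to mass, harvest about 40 forest floor and 40 vegetation samples outside the plots, making two oven loads.

Set pins as late as possible, use litter trays to correct for later needle fall, and remeasure before scorched needles drop. Use the drone only to map burn coverage in openings.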